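I nearly read "drink swallowed minus urine passed" as water kept by the body. But concentrated milk drinks after exercise can leave unabsorbed carbohydrate holding water in the bowel, and water lost in stool gets scored as retained. The stronger drink looks better than it is. Any total named for one contributor silently takes in the others.

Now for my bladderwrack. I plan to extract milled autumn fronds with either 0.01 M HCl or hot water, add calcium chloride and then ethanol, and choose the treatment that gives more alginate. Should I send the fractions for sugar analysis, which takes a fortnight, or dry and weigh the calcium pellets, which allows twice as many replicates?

Weighing would credit everything that settles to one polymer, and the credit is most inflated where that polymer is scarcest. Pellet mass is my retention score, and fucoidan and salts are my stool water. As with the drinks, the excess needn't be equal between treatments. I suspect it would flatter the acid, and replication would only make a wrong comparison more precise.

In sugar kelp, calcium pellets from very dilute acid can be mostly non-alginate, with more fucose than mannuronic acid, overstating yield severalfold or possibly tenfold. That evidence is thin, and bladderwrack needs its own check. Unlike the drinks, I also have an error running the other way, since alginate can stay dissolved until the ethanol step.

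I'll take the fortnight. I'll weigh and hydrolyse both washed precipitates, with a known alginate alongside for recovery, and measure mannuronic acid, guluronic acid and fucose. I'll compare treatments on precipitate mass × recovery-corrected uronic acid fraction × 0.907, per gram of dry seaweed.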